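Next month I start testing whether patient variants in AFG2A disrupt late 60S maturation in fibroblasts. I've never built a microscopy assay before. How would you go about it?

I'd use immunofluorescence for RSL24D1, the human Rlp24, which should shift from nucleoli to cytoplasm when AFG2A (SPATA5) fails to release it.

First establish the assay in control fibroblasts, using 72 hours of AFG2A siRNA as a positive control and RSL24D1 siRNA to validate the antibody. Fix at 50 to 70% confluence in 4% formaldehyde for 15 minutes, permeabilise with 0.2% Triton, and co-stain with fibrillarin and DAPI.

Then compare patients with three passage-matched controls, measuring the cytoplasmic to nuclear ratio in CellProfiler. Use fixed settings and about 100 cells per line in each of three experiments, treating experiments as replicates. Confirm hits by rescue with wild-type AFG2A.

Mild variants may escape imaging, so if the cells look normal, blot cytoplasmic gradient fractions for RSL24D1 retained on 60S particles.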